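An analyst who recovers lead from beads coated with lead-binding DNA naturally assumes that the sequence caught it. Yet in dilute buffer, unrelated DNA catches lead too, because backbone and support offer abundant indiscriminate sites. Loading and washing in magnesium chloride improves selectivity, probably by filling those sites.

A formulator similarly trusts the membrane across which drug release from lipid vesicles is measured. Nylon, however, can retain drug and make lipid-rich preparations seem slow, possibly because vesicles associate with it. Extracting the used membrane reveals the retained drug. Both workers have overlooked a solid that takes part in the experiment.

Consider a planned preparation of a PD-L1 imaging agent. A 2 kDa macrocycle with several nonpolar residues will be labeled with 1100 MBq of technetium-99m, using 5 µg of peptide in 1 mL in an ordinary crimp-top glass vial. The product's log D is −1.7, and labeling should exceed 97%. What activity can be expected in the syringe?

The plan puts a minute quantity against a broad surface, where individually weak interactions can together remove most of it. The vial stands where the beads and nylon stood, and only 2.5 nmol of peptide is available to it. Overall water solubility does not cancel local stickiness, and the labeling percentage describes only dissolved material. The obvious answer, about 1070 MBq, is therefore likely to be much too high.

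The size of the shortfall has to be learned by measurement, and generic binding capacities can understate it twofold or more. On the limited evidence available, untreated glass can retain over 80%, so allow for less than 220 MBq.

A better starting formulation is 15 µg in silanized glass, giving nearly 150 GBq/µmol. Assay both the syringe and the drained vial, since recovery may still be incomplete. Although a large excess of carrier competes within the tumor, uptake can peak around 100–300 GBq/µmol and fall when carrier is removed. Establish that range for the tracer in hand, and choose a mass within it that gives reproducible recovery.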